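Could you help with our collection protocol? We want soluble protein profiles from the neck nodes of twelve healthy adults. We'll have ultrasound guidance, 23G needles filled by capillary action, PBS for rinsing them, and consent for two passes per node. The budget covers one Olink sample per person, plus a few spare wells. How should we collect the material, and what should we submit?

You'll be washing a barely visible specimen out of its collector. Whenever the wash dwarfs the specimen, getting enough material can matter more than keeping it pure. Your needle holds only microliters, so choosing the cleanest-looking rinse, or combining rinses, could leave many real node proteins undetectable.

Submit the first flush of the second pass. Experience is still slight, but that tube gives fuller and more reproducible profiles than the first pass, for reasons not established.

Use a fresh needle for each pass into the same node. Flush each four times with 1 mL of ice-cold PBS into separate tubes, spin at 400 g for five minutes, and freeze the supernatants individually at −80°C. Note any redness without rejecting the sample. Spend your spare wells on finger-prick blood, loaded into identical needles and flushed with 1 mL, to see which proteins blood alone would supply.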